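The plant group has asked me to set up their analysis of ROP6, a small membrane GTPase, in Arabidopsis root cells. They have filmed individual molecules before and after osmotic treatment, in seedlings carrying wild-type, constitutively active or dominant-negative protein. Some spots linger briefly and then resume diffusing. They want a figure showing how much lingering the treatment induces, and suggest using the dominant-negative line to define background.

That background choice worries me, because dominant-negative GTPases often work by holding their exchange factors. If the activator is slow, the inactive protein will linger with it. KRAS is my precedent: EGF leaves SOS1 trapped roughly twice as much as BRAF, the likely reason that inactive S17N can be trapped more than active mutants and wild-type. Reports on that are inconsistent, and roots may behave differently, so I have to test it here.

I will use untreated wild-type as the reference and calculate trapped time divided by tracked time at matched intervals. Then I will ask for movies of candidate ROP exchange factors and effectors under the same treatment. Those let me estimate Σ pᵢfᵢ, the sum of each state's time share multiplied by its trapped fraction.

If the dominant-negative lingers heavily, I will compare its zone sizes with each partner's, measure GTP loading, and test activator colocalization against an inert membrane protein. Low loading with colocalization would suggest an upstream trap, but I would need to deplete the activator before calling it the cause.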